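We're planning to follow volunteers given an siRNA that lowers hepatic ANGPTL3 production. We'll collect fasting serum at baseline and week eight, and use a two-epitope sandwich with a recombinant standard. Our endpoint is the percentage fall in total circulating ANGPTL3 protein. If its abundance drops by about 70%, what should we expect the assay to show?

Drug blocking the assay antibodies is a common fear, but an siRNA targets the message and doesn't occupy the protein's epitopes.

Your design does resemble a troublesome one, since several molecular forms will feed one signal. That causes overestimation when the sum is reported as just one of them. With ANGPTL3, serum is dominated by apparently inactive monomer and standards by active trimer, so this assay exaggerates the pool that inhibits endothelial lipase. That pool needs a sandwich with the same monoclonal on both sides.

Your endpoint, though, is total abundance, which is what an ordinary sandwich is for. Monomer is part of the protein you want to count, so its signal belongs in the result. Expect a fall of roughly 70%. Run each volunteer's pair on one plate, within the calibrated range, and report the percentage reduction in total ANGPTL3 as planned.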